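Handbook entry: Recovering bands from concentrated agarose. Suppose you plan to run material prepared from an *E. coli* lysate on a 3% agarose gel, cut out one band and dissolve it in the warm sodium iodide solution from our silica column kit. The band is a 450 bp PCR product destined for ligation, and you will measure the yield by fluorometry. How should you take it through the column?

Follow the kit's instructions. Iodide and silica do call for a change when the target is *E. coli* protein, which is recovered poorly, despite little loss in the flow-through, unless the dissolving buffer contains a thiol reductant. This band is DNA, which is what the kit was made to purify.

1. Trim and weigh the slice, because its weight sets the volume of iodide solution and surplus agarose can lower yield.
2. Add the volume specified for a concentrated gel, and warm until no fragments remain. Undissolved gel traps DNA and can clog the membrane.
3. Load the column and spin. DNA binds silica in concentrated chaotropic salt.
4. Rinse with the supplied ethanol wash to remove iodide, then spin the column dry, since leftover ethanol interferes with ligation.
5. Elute with the supplied low-salt buffer, which releases DNA readily. The SDS used for eluting protein is unnecessary and would inhibit the ligase.
6. Measure the concentration so that you can set the ratio of insert to vector, and proceed with the ligation.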